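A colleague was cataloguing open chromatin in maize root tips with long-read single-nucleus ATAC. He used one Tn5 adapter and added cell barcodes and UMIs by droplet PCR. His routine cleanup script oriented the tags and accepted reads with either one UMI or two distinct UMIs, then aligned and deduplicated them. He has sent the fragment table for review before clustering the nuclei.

Restore the reads with matching UMIs, which could be half the usable data. With one adapter, strands probably fold back and copy their own tags, so matching should be the usual outcome when both ends are tagged. Call matches using an edit-distance cutoff that few pairs shuffled within a nucleus pass, and let those copies correct each other. Keep the other accepted reads too, and deduplicate again by cell and insertion coordinates. The evidence comes from mammalian cells, so measure the fraction in maize, although the adapter design predicts similar behavior.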